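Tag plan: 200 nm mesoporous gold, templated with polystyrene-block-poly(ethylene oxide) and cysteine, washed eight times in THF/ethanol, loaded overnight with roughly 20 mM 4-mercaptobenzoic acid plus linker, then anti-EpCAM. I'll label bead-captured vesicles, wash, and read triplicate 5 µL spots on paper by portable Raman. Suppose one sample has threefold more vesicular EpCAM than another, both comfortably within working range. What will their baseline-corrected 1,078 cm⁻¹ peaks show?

The 1,078 cm⁻¹ peak is a ring mode of 4-mercaptobenzoic acid. With one tag batch and fixed acquisition settings, its intensity follows the number of tags in the laser spot, which follows accessible EpCAM on the captured vesicles within the working range.

Could paper or synthesis residues contribute enough to matter? Cellulose has bands nearby, around 1,095 and 1,120 cm⁻¹, but almost all of the paper lies outside the few nanometres where gold enhances scattering. The reporter is a strongly scattering aromatic thiol bound directly to that gold, so it should dominate at these signal levels. Baseline correction handles broad paper fluorescence.

Eight THF/ethanol washes should remove most of the polymer, and polystyrene's strongest sharp band in this region, near 1,001 cm⁻¹, is resolvable from the reporter. Cysteine scatters weakly and faces overnight competition from a large excess of thiol. Any residue also travels with the tags, so its signal would scale with tag number and leave the ratio intact. Only a fixed background comparable to the weaker sample's signal would seriously compress the difference, and both samples are comfortably above that floor.

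The sample with threefold more vesicular EpCAM will give a clearly stronger peak, roughly three times as high when averaged over the triplicate spots, to the extent that the calibration is proportional across that range.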